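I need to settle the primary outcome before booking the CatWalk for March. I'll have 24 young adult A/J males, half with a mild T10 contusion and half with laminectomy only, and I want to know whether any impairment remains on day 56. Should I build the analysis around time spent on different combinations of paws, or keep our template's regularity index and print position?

I'll make girdle support and four-paw support primary, each compared with my A/J shams. That means exporting time on both forepaws or both hindpaws alone, and time on all four. Both pick up the lasting injury in these males.

The template could have me declaring recovery while Basso Mouse Scale scores are still below normal. Even A/J shams place their paws abnormally and manage only about 50% regularity, and neither measure clearly distinguishes them from contused animals. That starting point probably conceals the effect on print position, and perhaps on regularity too.

To see my own baseline, I need at least three uninterrupted crossings each, with speeds, from a few mice before surgery, then from shams on day 56. I'll borrow some C57BL/6 mice for reference if I can, but using their norms to judge injury would make my shams look hurt.

A support difference might reflect shifted weight or simply slower walking, so I'll see whether it survives with speed as a covariate. I'm booking Basso scoring for the same week and changing the template today.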